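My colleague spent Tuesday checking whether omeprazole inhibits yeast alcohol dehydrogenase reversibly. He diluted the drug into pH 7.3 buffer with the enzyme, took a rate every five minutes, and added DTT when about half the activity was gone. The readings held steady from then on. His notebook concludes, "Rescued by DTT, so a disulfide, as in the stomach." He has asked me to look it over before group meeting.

Traces like this arise from two separate processes. Free drug steadily converts active enzyme into modified enzyme, and a reductant may or may not convert it back. DTT can stop the first process simply by consuming drug. If it also drove the second, the rates would climb. His stayed flat, so he has shown only protection of the surviving enzyme.

The stomach analogy also requires acid activation, which his protocol lacks. Neutral omeprazole can leave cysteine adducts that DTT does not remove, probably with the sulfur bonded directly to benzimidazole carbon 2.

I would ask him to repeat the run with acid-activated and unacidified drug, both finishing at pH 7.3. He should add 5 mM DTT at around 75%, 50% and 20% activity, keeping one reaction without it. He should also count thiols per monomer on cleared, desalted protein before and after a 15-minute reduction. If activity and thiols both stay down, he can write "DTT-resistant under these conditions." Naming the bond would take denaturing reduction and tandem mass spectrometry, since support for the thioether is still mostly indirect.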